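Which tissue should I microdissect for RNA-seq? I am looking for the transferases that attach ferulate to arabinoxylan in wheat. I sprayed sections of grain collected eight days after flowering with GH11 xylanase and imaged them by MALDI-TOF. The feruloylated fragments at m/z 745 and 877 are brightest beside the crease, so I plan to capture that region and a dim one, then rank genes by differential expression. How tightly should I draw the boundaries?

Arabinoxylan in young wheat grain is heavily acetylated, and its acetylated fragments at m/z 743 and 875 put their M+2 isotopes on your two targets. Those isotopes carry about a tenth of the parent intensity, while feruloylated signal can be under a hundredth of the nonferuloylated signal. An ordinary TOF cannot separate them, so you could end up ranking genes by their association with acetylation.

Redraw the map before cutting anything. Spray fresh sections with GH11 xylanase plus an acetylxylan esterase, such as a CE6 enzyme, after checking that it leaves a feruloylated standard intact. Alkali will not do, because it removes ferulate too. Incubate for three hours at 40 °C in saturated humidity, and raise the esterase dose until the ladders of peaks spaced 42 Da apart disappear.

Once 743 and 875 are gone and 745 and 877 persist, map the ratio of feruloylated to nonferuloylated signal and draw your boundaries on that image. A neighboring section given only xylanase will show whether your original bright patch simply followed the acetyl groups.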